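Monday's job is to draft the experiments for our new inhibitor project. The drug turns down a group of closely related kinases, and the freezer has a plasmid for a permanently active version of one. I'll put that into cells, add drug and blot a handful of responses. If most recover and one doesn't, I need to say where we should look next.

I should look at the other isoforms first. Recovery elsewhere shows that my plasmid works, but says nothing about jobs its relatives do. In cultured pancreatic cancer stem-like cells, Sox2 mainly needs JNK1 while survivin mainly needs JNK2. For my kinases, such a split is a possibility to test. An output that needs another isoform should shift when I deplete that one. So before proposing a new pathway, I'll knock down each isoform separately, include a nontargeting siRNA, and blot the isoforms together with every response, recovered or not.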